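Does a finished product prove that the intended machinery made it? Consider bacteria engineered to place phosphoserine, a phosphorylated amino acid, at a stop codon. If they lack the factor that ends translation there, ordinary amino acids can fill the gap. Yield stays high even when phosphoserine insertion mostly fails. Any measure of completion can hide a failure when a bypass exists.

**Worked case**

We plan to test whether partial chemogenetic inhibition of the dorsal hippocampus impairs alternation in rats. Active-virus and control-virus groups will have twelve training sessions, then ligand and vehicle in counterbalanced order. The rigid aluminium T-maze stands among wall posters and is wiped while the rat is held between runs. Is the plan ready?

Percentage correct, like yield, counts completions by any route. Spatial memory is the intended machinery, and the bypass is probably recognition of seams and scratches, which wiping leaves intact. Impaired rats may score normally, and the circuit would be wrongly dismissed.

The protein can be assayed directly for phosphate, but a correct choice carries no trace of its origin. The bypass must therefore be closed by adding a rotated condition. Replace the T, whose start would move on turning, with a symmetrical cross blocked at north. Between sample and choice, rotate it unpredictably by 90° or 180° in either direction. Block north again, start from south, and bait the room location opposite the sample. Give at least four drug-free sessions of this, then test both conditions with equal handling and delays near ten seconds.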